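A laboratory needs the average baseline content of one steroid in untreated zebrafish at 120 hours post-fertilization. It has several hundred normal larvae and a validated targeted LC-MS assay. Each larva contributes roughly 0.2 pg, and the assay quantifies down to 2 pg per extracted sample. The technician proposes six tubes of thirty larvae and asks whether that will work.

A pooled extract sums its members' metabolites and erases their differences. When one larva already gives full untargeted coverage, pooling therefore sacrifices phenotype information for nothing, although laboratories differ on how often one suffices.

Here, one larva supplies only a tenth of the quantifiable amount. Since n larvae provide 0.2n pg, reaching 2 pg requires at least ten. Thirty provide about 6 pg, a threefold margin, and only an average is wanted. Proceed with the six pools, confirm that the first clears the limit, and divide each measured amount by thirty.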